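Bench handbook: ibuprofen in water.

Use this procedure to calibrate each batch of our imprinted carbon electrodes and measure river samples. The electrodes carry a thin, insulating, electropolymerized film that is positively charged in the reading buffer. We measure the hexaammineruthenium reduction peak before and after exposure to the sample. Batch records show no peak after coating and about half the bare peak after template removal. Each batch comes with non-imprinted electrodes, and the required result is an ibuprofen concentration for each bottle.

Keep hexaammineruthenium for these electrodes. A change of probe is needed when a thin film blocks the current as grown but barely hinders it after extraction, leaving rebinding with almost nothing to alter. That can happen with hexaammineruthenium or ferrocenedimethanol on thin anionic films, where ferricyanide is the better first choice. Our cationic film still holds the peak to half its bare height after extraction, so the necessary barrier is present.

1. File the bare, coated and extracted scans together. The comparison of extracted with bare matters most, because blocking before extraction does not predict sensing performance.

2. Assign a fresh extracted electrode to each standard, blank and sample. Films that have been extracted repeatedly can respond erratically.

3. Record the starting peak, I₀, in the usual hexaammineruthenium solution. Keep the buffer and scan settings fixed, since both can affect peak height.

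4. Rinse with a fixed volume of water and incubate in stirred, probe-free sample for the time needed to reach a plateau. This keeps small timing differences from looking like concentration differences.

5. Rinse identically and record the second peak, I. Uneven rinsing removes different amounts of bound drug.

6. Calculate S = (I₀ − I)/I₀. Dividing by the starting current helps account for differences between electrodes.

7. Fit S against log concentration for the standards and read the samples from that line. Stay within the calibrated range, because the sites eventually saturate.

8. Calibrate the non-imprinted electrodes in the same way. A similar slope would mean that much of the response may be nonspecific.

9. Run blank incubations, spiked river water and related drugs before reporting. These reveal drift, matrix effects and cross-reactivity, respectively.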